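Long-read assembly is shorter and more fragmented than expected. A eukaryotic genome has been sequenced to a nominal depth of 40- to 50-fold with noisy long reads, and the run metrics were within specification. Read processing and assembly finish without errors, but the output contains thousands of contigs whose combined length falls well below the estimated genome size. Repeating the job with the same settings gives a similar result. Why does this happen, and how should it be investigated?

The likeliest cause is that far less than 40- to 50-fold coverage reaches the assembly step. Length filters, error correction and trimming can discard or split much of the data without raising an error. The graph then breaks at thinly covered regions, and small pieces are dropped. Identical settings simply reproduce the loss.

Correction can also suit one assembler and fail another. PacBio reads corrected with CONSENT can give a short, fragmented Canu assembly, possibly because residual errors fail its overlap filters. If another tool replaced Canu's own correction, rerun Canu from raw reads before tuning parameters. Correction can fragment miniasm assemblies too, so compare with assembling raw reads and then polishing.

Count total bases and read N50 after every stage. Corrected coverage below roughly 20- to 25-fold, or a sharp fall in length, identifies the step responsible. Relax its length or coverage thresholds and correct all reads, for example with corOutCoverage=999 and corMinCoverage=0 in Canu. Running Flye on the raw reads is a useful independent test, since a much better result implicates the original pipeline.

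If little was lost, map the raw reads back and classify a sample taxonomically. Abundant microbial or organellar reads, or repeated subreads from the same molecules, mean nominal depth overstated useful coverage, and more sequencing is needed. Contigs at several times the usual depth indicate collapsed repeats, which need longer or more accurate reads.

Finally, run BUSCO after polishing. High completeness with nearly all reads mapping suggests collapsed repeats or an inflated size estimate, which flow cytometry or short-read k-mers can check. If completeness stays low across assemblers, make a new library from high molecular weight DNA, preferably for HiFi.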